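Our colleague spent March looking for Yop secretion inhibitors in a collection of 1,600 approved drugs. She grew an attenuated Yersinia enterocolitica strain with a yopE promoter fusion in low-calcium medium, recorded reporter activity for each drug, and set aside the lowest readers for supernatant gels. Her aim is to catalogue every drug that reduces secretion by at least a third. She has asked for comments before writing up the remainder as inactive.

Screening by promoter activity and checking secretion afterwards is customary, but it can discard the modest inhibitors she wants. Transcription falls through feedback that appears to engage at around 70% inhibition or above. A drug that halves secretion may read like vehicle, so widening the shortlist is unlikely to help, and qPCR has the same weakness.

She should put all 1,600 drugs through a direct assay. With a YopM–β-lactamase strain, she can induce for two hours at 37 °C in low calcium with each drug, pellet the cells, and measure nitrocefin hydrolysis by the supernatant at 490 nm. Inhibition is 1 − (A_drug − A_null)/(A_vehicle − A_null), with a secretion-null mutant as the baseline and cell density taken into account. Replicate scatter should set the cutoff, with about 30% inhibition as the detection goal. Hits then need toxicity and β-lactamase counterscreens, followed by gels of native effectors and translocators.

We cannot predict how many she missed, because the threshold is poorly established. Titrating a partial inhibitor against both reporter and gels would show where her reporter starts responding.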